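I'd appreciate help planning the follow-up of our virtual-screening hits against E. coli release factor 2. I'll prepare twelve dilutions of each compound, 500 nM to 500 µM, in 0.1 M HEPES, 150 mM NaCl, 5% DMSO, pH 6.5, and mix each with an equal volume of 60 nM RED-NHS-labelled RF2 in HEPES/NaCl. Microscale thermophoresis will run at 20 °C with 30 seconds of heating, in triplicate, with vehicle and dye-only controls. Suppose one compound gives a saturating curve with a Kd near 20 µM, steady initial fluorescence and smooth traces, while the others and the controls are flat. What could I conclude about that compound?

I'll follow an RF2 molecule through the run. It starts dye-labelled in HEPES and salt, meets an equal volume of compound solution, and within seconds of mixing finds itself at 30 nM in 2.5% DMSO, with 250 nM to 250 µM compound around it. Could the solvent unfold it? It sees at most 5% during mixing, and most soluble proteins tolerate that well. DMSO is also the same in every capillary, so it cannot by itself create a dose response. To mislead me it would have to leave much of the protein damaged, and smooth traces with flat vehicle controls give no hint of that.

Next the protein waits for some minutes in the tube and capillary, ample time for a typical micromolar interaction to equilibrate. At this dilution it could stick to the walls or be caught in compound aggregates. But losses large enough to produce the curve should usually change the initial fluorescence, and aggregates tend to make traces bumpy. Neither happens, and the flat dye-only control argues against the compound acting on the fluorophore alone. The laser then warms the protein by a few degrees from 20 °C for 30 seconds, leaving it below the temperature at which it normally works. I expect it is still folded when measured.

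The numbers also fit. Ligand far exceeds protein around the midpoint, so depletion is negligible, and the top concentration gives about 93% occupancy, enough to show a plateau.

I would conclude that this compound binds labelled RF2 with an apparent Kd near 20 µM under these conditions, provided the fit uses the halved, final concentrations. It is a credible hit, although its binding site, selectivity and effect on termination remain unknown. I would next confirm binding to unlabelled RF2 near physiological pH and test it in a ribosomal peptide-release assay.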